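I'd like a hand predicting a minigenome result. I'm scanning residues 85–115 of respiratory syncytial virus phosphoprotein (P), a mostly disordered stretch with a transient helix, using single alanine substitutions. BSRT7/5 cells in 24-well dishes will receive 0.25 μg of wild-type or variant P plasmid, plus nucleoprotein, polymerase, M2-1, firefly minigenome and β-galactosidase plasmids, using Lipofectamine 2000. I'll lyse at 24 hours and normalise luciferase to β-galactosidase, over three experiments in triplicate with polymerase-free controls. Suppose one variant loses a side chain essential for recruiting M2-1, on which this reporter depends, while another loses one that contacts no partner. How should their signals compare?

Your reporter needs M2-1 for efficient transcription, and the transfected plasmid is the only source of P, so there is no wild-type protein to rescue a recruitment defect.

One alternative cause of a low signal is reduced P abundance, which β-galactosidase normalisation would not reveal. However, mimicking a severe recruitment defect would probably take a severalfold loss of protein. A single alanine in a mostly disordered stretch has no folded core to destabilise, and the oligomerisation domain lies outside your scan, so that is unlikely. A P immunoblot of the same lysates would confirm it.

A non-contacting residue could also matter by supporting the transient helix. Alanine generally favours helices, though, so unless you remove an important capping residue, I would expect only a small effect.

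The variant that cannot recruit M2-1 should therefore give much less normalised luciferase, roughly a tenth of wild type or less, possibly approaching your polymerase-free background. The non-contacting variant should stay near wild type. For unknown hits in the scan, a low signal will identify a functionally important residue, and a binding assay can then establish whether M2-1 is the partner affected.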